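A microbiologist naturally assumes that a phage which makes no plaques on a bacterium cannot reproduce in it. But those visible holes in a bacterial lawn need infection to travel through agar, cycle after cycle. Some phages fail at that while multiplying in liquid culture, and replicate plates merely repeat the miss. Any test that demands more than the activity itself can undercount it.

**Exercise**

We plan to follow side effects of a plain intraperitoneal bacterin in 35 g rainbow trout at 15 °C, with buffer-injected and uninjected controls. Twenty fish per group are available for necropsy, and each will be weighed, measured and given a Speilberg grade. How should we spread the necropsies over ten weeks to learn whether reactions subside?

**Solution**

A timetable can only track what the measurement detects, and a reaction that lacks a required accompaniment stays invisible on every date. Here tissue reaction corresponds to phage reproduction, and adhesions to plaques. A flat run of low grades could suggest that there was never anything to subside.

Change the record first. Rainbow trout develop pigment without adhesions after plain bacterin, while the Speilberg scale introduces it only at grades 5–6. Add independent 0–3 grades for pigment and adhesions. Record distension and fluid, and stain the injection site and major organs for fibrin with martius scarlet blue, since the scores capture neither.

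Then examine ten fish per group at three weeks and ten at ten weeks. Pigment may affect roughly half early and fewer later, though the evidence for that trend is thin. Compare scores within each date by Kruskal–Wallis and Dunn's tests, and give affected/examined counts for every finding.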